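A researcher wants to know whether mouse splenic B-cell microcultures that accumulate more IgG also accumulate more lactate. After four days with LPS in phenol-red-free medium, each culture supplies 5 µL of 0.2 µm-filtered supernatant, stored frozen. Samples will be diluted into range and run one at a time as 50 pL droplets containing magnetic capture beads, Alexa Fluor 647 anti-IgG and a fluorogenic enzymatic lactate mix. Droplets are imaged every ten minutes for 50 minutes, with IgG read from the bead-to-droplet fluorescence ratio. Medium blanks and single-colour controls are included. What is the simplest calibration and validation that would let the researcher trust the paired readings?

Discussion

Start with what each droplet contains. Filtration has removed the cells, so nothing is being secreted during imaging. The IgG signal approaches binding equilibrium while the lactate signal develops from a fixed starting amount. Ordinary concentration standards, read at the same time after mixing, are therefore sufficient, and no model of secretion rates is needed.

Next consider whether the fluorescent lactate product could escape through the oil into neighbouring droplets. That would blur differences in a mixed emulsion, but here each run holds one sample, so neighbours are identical. Any loss to the oil should be shared by standards run in the same way. Likewise, lactate contributed by serum, if present, is covered by the medium blanks.

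The two assays could also interfere chemically, which single-colour controls would not fully reveal. Preparing the standards as mixtures handles this at almost no cost, since including low and high IgG at both low and high lactate shows whether either reading moves with the other analyte.

Finally, the supernatant differs from purified IgG in medium. LPS-stimulated mouse B cells secrete abundant IgM, and their IgG is largely IgG3 and IgG2b. If the beads capture light chains, IgM can occupy them and depress the IgG reading most in the most active cultures, distorting the very correlation being sought. The capture reagent is unspecified, so this is a risk worth testing in real samples. The standard should be polyclonal mouse IgG, with reagents that recognise those subclasses.

The solution is to run one mixed standard series in equally diluted medium, including those four combinations, and choose one reading time at which both curves rise usefully. Validate it on about three supernatants spanning the range, including the most activated, using a second dilution and a spike of both analytes. Agreement and recovery within roughly 20 percent, without a trend across cultures, would give good confidence in the paired readings. Then correlate them, counting each culture as one observation.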